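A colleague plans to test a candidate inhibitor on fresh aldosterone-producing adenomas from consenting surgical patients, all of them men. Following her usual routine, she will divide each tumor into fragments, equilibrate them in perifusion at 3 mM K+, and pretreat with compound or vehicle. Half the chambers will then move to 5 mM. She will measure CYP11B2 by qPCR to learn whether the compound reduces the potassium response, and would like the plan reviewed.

The plan is sound. An all-male sample is a problem when this assay uses mouse adrenal fragments. There, 90 minutes at 5 mM roughly doubles Cyp11b2 mRNA in females but produces no detectable induction in males, leaving nothing to inhibit.

Her material, however, is human adenoma, and aldosterone-producing adenoma fragments from men do respond to 5 mM K+. Excluding these patients would waste useful tissue. She can follow her ordinary procedure.

1. Distribute fragments from each tumor among four conditions: vehicle at 3 mM, vehicle at 5 mM, compound at 3 mM and compound at 5 mM. Each patient then supplies his own baselines.
2. Equilibrate all chambers at 3 mM, with the same temperature, gassing and flow.
3. Pretreat for her usual period, matching the solvent concentration across chambers.
4. Raise potassium in the designated chambers while continuing treatment, and harvest all four conditions together.
5. Extract RNA and subtract the reference-gene Ct from the CYP11B2 Ct to obtain each sample's ΔCt.
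6. Within each tumor and treatment, subtract the 3 mM ΔCt from the 5 mM ΔCt. This is ΔΔCt, and the fold induction is 2^(−ΔΔCt).
7. Confirm that the vehicle samples show induction, as in any inhibition experiment. Then compare compound and vehicle ΔΔCt values in a paired analysis. Count patients as the replicates, because pieces of one tumor are not independent.

A smaller induction with compound than with vehicle will support inhibition of the potassium response. Her conclusion should be worded for adenomas, since the behavior of normal human adrenal remains unsettled. That limit does not affect the question she is asking, and I recommend going ahead with the men's tissue as planned.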